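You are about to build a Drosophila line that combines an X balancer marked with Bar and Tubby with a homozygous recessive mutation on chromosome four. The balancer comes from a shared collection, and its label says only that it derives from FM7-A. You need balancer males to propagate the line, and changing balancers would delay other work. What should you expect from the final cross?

The males you need may never appear. FM7-A, Tb¹ can be an X;4 translocation, with its X tip and rDNA on an unmarked fourth. Affected balancer males homozygous for another fourth die because they lack essential tip genes. It isn't established that every stock is affected, so check yours before paying for a switch.

1. Cross balancer females to ci gvl ey sv males, ideally testing another balancer alongside.
2. Backcross virgin balancer daughters to ci gvl ey sv males.
3. Score about 50 balancer sons, and examine their balancer sisters.

If roughly half those sons show the recessive markers, use your stock normally. If none do but some sisters do, assume the translocation. Adding vials will not recover the missing class.

Where this particular balancer is indispensable, Dp(1;f)1187 supplies the tip and restores viability. You must then track the extra chromosome and run a pilot, since yield, fertility and stock stability aren't established. Otherwise, first try rebalancing over another X balancer, and replace the fourth chromosomes too.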